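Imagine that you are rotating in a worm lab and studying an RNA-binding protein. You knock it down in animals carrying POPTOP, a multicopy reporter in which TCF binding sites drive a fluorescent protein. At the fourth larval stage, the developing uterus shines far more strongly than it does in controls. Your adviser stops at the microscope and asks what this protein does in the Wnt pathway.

You will be tempted to answer that it is a brake. But consider LIT-1, which turns the pathway on by helping move POP-1, the worm TCF, out of the nucleus. Take LIT-1 away, and this tissue gets two to three times brighter. Here the reporter can rise along with the nuclear POP-1 you expected to repress it. That link is a correlation, and laboratories disagree about the response, so try it yourself. Warm temperature-sensitive lit-1 worms for their last day and compare them with equally warmed controls.

To answer your adviser, you need two more observations. First, look at GFP::POP-1 in those uterine nuclei. Has it built up? Second, ask what fates cells adopt. We lack validated gonadal targets, so we borrow the seam as indirect evidence. Feed mothers the RNAi and count their offspring's seam cells, normally sixteen on each side.

If POP-1 is up and seam cells are missing, your protein probably holds POP-1 in check and may help signaling. With brightness alone, you cannot classify it.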